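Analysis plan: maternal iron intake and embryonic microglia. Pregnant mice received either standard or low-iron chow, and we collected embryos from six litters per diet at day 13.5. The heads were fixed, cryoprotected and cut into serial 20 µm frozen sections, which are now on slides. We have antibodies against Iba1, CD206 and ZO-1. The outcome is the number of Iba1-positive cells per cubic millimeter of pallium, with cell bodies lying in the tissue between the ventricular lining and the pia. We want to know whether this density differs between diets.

We will stain and count the existing cryosections. Section handling is a concern when the cells of interest sit on the luminal face of the ventricle, where nothing surrounds them and they can detach and collect on the glass. Counting those cells calls for thick slices covered with agarose before staining. Our outcome includes only cells inside the pallium, which the surrounding tissue holds in place, so the usual preparation is appropriate.

1. We will code the slides to conceal diet and sample sections at a fixed interval from a random start, covering the same rostrocaudal range in every embryo.
2. We will stain for Iba1, CD206 and ZO-1, with a nuclear counterstain. Each batch will contain both diets and a control lacking primary antibodies.
3. We will acquire confocal stacks with constant settings and confirm that labeling extends through the section. Folded or torn fields will be excluded before decoding.
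4. We will outline the pallium from the ZO-1 boundary to the pia, leaving out the meninges, choroid plexus and lumen. Cells lying loose on top of a section will not be scored.
5. We will count an Iba1-positive cell when its nucleus first comes into focus within the counting depth, which avoids scoring stray processes as cells.
6. For each embryo, we will divide the total count by the total sampled volume, calculated as outlined area multiplied by counting depth. Shrinkage will be handled identically in both groups.
7. We will average embryos within each litter, because diet was assigned to the mother, and report the difference between diets with a 95% confidence interval.

The conclusion will be stated as an effect on cell density within the pallial wall at day 13.5.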